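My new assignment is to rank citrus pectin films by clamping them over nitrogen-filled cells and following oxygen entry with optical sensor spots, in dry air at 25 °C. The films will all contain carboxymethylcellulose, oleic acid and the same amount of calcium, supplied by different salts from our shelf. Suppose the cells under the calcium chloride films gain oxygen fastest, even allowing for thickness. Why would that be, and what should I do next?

That ranking would fit a known effect. Calcium propionate and acetate both give dry pectin films that transmit less oxygen than equimolar chloride does, so matching calcium doesn't make my films equivalent.

I can be definite about pH. Chloride takes this blend to roughly 3.5, the pKa of pectin, and those two weak bases leave it about one unit above. What nobody has pinned down is the link to the barrier. More ionized carboxyl groups might mean more calcium bridges, or the leftover anion might directly change the packing. My sensor traces can't separate these ideas.

I'll therefore change the salt, which works either way, instead of just adding base to a chloride mix. For 3.0 g pectin, I need 354 mg anhydrous propionate.

Results aren't uniform across labs, so I'll run four independent castings against four with equimolar chloride and compare permeance times thickness. If the gap vanishes, I'll check for pinholes, cracks, leaky clamps and sensor limits before settling for chloride. If it exceeds my scatter in propionate's favor, I'll recommend propionate.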